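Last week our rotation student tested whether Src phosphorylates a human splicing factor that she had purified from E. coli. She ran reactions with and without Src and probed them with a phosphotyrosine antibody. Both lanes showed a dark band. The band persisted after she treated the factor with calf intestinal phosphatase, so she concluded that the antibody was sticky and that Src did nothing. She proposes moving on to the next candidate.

E. coli can phosphorylate a eukaryotic protein on tyrosine, serine and threonine, even one with no kinase domain, strongly enough for blots or mass spectrometry to detect. Such phosphate can withstand phosphatase treatment. Her control band could therefore be real, and could be concealing an increase caused by Src.

Too little is known to say how likely this is, but she can check by submitting untreated factor for mass spectrometry, with all three residues searched. Phosphotyrosine peptides would confirm prior modification, although uncovered regions would remain undecided. Src-treated factor from the identical batch should be mapped alongside it, with Src credited only for sites that are new or more abundant.

The clearest test of activity uses gamma-labelled radioactive ATP, which leaves earlier phosphate unseen. She should include tubes without factor, without Src and with inactive Src. Alternatively, she can repeat the blot below saturation, express each signal per amount of factor and subtract that batch's no-Src baseline. A consistent excess that needs ATP and active Src would rescue her candidate.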